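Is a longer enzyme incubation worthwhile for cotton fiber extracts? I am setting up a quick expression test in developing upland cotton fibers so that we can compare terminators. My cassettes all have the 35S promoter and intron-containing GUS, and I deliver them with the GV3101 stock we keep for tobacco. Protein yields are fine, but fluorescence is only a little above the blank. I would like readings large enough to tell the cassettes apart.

Try LBA4404 first. A longer incubation can help a little, but it leaves poor delivery uncorrected, and GV3101 tends to perform weakly in cotton. In cotyledons, LBA4404 yields something like ten times as much activity, with EHA105 reaching about a quarter of the LBA4404 level. LBA4404 appears to beat GV3101 in fibers too, although the evidence is sparse and the margin may differ.

To find out, put one cassette into all three strains and inoculate at least three independent samples apiece at equal bacterial density. Calculate 4-MU formed per minute per milligram of protein, then deduct the value for a promoterless vector in the matching strain. Also compare wound-marker expression with untreated material. GhWRKY40 normalized to GhUBQ7 serves in seedlings, but confirm that it suits fibers.

Because your obstacle is detection, run every terminator in whichever strain gives the most signal from healthy tissue. Be aware that both LBA4404 and the surfactant Silwet L-77 stimulate wound-responsive genes. If you later study stress regulation, EHA105 with 0.01% Tween 20 is the milder combination to test.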